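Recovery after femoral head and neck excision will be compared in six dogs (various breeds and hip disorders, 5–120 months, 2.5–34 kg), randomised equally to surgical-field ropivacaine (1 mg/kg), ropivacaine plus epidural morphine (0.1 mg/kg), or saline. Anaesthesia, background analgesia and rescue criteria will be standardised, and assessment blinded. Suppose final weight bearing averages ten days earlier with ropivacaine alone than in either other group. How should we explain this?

Time to final weight bearing reflects pain, but also body mass, prior muscle wasting, the condition of the other hip and the formation of a fibrous false joint over weeks. Ropivacaine acts for hours. Better early comfort could encourage limb use, but differences among dogs spanning 2.5 to 34 kg, five months to ten years and several diagnoses could readily shift recovery by weeks.

Each group contains only two dogs, so one animal recovering twenty days sooner moves its group mean by the entire ten days. If the treatments did nothing, the two fastest dogs would still share a group in one allocation out of five, and would both receive ropivacaine alone in one out of fifteen. Randomisation cannot be relied on to balance such different animals at this size.

The pattern supplies another check. The combination group received the same ropivacaine, so a real benefit should appear there too. Morphine or the epidural procedure would have to cancel all ten days. Sedation and urinary retention are possible, but epidural morphine acts for roughly a day and causes essentially no motor block. A lasting injection injury is uncommon and should be clinically apparent.

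The likeliest explanation is that dogs already inclined to recover faster were allocated to ropivacaine alone by chance. The result establishes neither that ropivacaine speeds recovery nor that morphine opposes it. The six recovery times should be reported individually alongside weight, age, diagnosis and preoperative lameness, as pilot observations for a larger trial in more comparable dogs.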